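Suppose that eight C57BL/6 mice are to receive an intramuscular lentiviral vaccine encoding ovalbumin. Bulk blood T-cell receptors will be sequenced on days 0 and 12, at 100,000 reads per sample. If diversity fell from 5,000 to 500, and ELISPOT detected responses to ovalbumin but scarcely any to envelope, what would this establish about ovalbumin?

The comparison adds a payload and its delivery system at once. Whatever the delivery does is then booked to the payload. Fly physiologists meet this when Gal4, their tool for expressing a gene, alters synaptic responses without that gene.

Here the vector preparation may expand clones that envelope peptides never reveal, inflating ovalbumin's apparent effect. The ELISPOT would establish a response to ovalbumin, but leave the narrowing unexplained.

Although the evidence is sparse, empty vector can produce much the same tenfold fall as vaccine. Add an empty-vector group with identical production, dose, route and timing, sequence it to the same depth, and compare per-mouse log fold changes. Then test V/J segment usage and the fraction occupied by clones above 1%, which may distinguish the groups better.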